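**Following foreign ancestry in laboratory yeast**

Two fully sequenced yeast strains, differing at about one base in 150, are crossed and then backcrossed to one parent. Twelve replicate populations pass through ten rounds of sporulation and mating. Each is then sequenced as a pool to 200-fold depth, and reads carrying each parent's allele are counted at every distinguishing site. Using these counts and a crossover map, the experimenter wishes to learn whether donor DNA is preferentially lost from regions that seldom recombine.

Pooled ancestry estimates arise by direct sampling: each read covering a distinguishing site reports which parent supplied that copy. The read is counted regardless of the length of the tract around it.

This matters because fine-scale ancestry maps become doubtful when software must recognize short, rare remnants of ancient admixture. Such remnants are easier to find where recombination is low, so the caller and its threshold can determine the sign of a correlation. In the yeast experiment, both parents are known and no tracts have to be detected. An ordinary window analysis is appropriate.

Align reads in a way that treats both parental genomes equally, and exclude repeats and sites of abnormal depth. In each 10 kb window, divide donor reads by total informative reads. Correlate this frequency with crossover rate separately for each population, and calculate the mean correlation and its confidence interval across the twelve replicates. Check gene density as a possible confounder. A consistently positive correlation supports selection against donor DNA, since drift alone produces no systematic association with recombination.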